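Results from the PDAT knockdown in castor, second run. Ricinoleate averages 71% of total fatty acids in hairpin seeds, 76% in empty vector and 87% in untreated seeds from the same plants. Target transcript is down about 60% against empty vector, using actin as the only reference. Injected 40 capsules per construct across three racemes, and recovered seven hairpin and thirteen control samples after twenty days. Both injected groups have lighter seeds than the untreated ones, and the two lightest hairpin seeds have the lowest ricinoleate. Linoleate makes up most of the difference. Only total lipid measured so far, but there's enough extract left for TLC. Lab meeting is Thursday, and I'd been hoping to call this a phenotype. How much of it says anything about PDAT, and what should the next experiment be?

Little of it can be pinned on PDAT yet. Empty vector alone costs 11 points of ricinoleate, so the candidate effect is the remaining five, from only seven samples. Injury or delayed filling is my best bet, since immature seeds have less ricinoleate-rich TAG relative to linoleate-rich membranes. A real PDAT contribution is plausible, but could also raise linoleate and reduce weight.

Before Thursday, plot ricinoleate against seed weight by treatment and raceme, using capsules as replicates. Hairpin seeds falling below controls of similar weight would be encouraging, whereas one shared curve suggests development. Show the result with and without the two lightest seeds, and report losses, since unequal survival can bias it.

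Then run the TLC and quantify TAG and PC with an internal standard, collecting all the hydroxy-TAG bands. Less TAG of normal composition suggests poor filling. Less ricinoleate in TAG with more retained in PC supports PDAT. Recheck the knockdown with two more validated reference genes, since actin can shift with development, and measure DGAT2, FAH12 and the other PDAT paralogues.

Next, check capsule age at injection. Aim for about 40 days after pollination, when oil synthesis is fastest: seeds injected at 30 days or younger nearly all abort, and much older ones have little oil left to make. Timing can shift with cultivar and temperature, so try 35, 40 and 45 days, followed to harvest. Also pilot a lower inoculum and volume against buffer alone to reduce the injection damage. Then compare two non-overlapping hairpins with an irrelevant hairpin in age-matched capsules, aiming for at least twelve recovered per group. Even with good timing, expect to lose half or more.

On Thursday, I'd call it a partial knockdown with a possible five-point reduction, confounded by seed filling.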